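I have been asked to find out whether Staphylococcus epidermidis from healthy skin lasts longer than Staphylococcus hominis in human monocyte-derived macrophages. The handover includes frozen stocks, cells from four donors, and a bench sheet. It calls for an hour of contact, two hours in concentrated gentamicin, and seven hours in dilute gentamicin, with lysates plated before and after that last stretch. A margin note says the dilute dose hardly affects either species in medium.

That margin note does not tell me what happens inside a cell. Pinocytosis will bring gentamicin in for seven hours, and even a dose that looks feeble in a tube can depress intracellular counts. Whichever species is more susceptible could look as though the macrophages handle it better.

So my main change is to make those seven hours entirely antibiotic-free. I will use killing curves to find the lowest concentration that clears both species within the two-hour treatment. Afterward I will rinse three times with warm plain medium, harvest the starting wells, and refeed the rest with complete medium lacking even penicillin and streptomycin. Survival will be colonies at ten hours divided by colonies at three.

I then need evidence that bacteria are not multiplying outside the cells. I will plate supernatant after rinsing, midway, and before the final wash and lysis. If those counts are substantial relative to the lysate, I will tighten the kill and rinses or shorten the run.

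I do not know the bias's size for these staphylococci. Parallel wells with dilute gentamicin will show me.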